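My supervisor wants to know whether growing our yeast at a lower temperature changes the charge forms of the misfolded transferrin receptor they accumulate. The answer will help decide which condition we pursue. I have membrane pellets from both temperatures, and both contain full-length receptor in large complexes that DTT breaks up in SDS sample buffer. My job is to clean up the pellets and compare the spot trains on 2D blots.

Before comparing spots, I need them to represent the whole receptor pool. Cleaning with Triton X-100 could enlarge these membrane-bound aggregates beyond what focusing buffer dissolves, and I would be choosing a temperature from whatever minority escaped the clarifying spin. So I will skip the washes and give both pellets an hour at room temperature in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. This precaution rests on sparse evidence, so I will immunoblot equal shares of each supernatant and final pellet, and interpret the trains only if most of the receptor dissolved in both.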